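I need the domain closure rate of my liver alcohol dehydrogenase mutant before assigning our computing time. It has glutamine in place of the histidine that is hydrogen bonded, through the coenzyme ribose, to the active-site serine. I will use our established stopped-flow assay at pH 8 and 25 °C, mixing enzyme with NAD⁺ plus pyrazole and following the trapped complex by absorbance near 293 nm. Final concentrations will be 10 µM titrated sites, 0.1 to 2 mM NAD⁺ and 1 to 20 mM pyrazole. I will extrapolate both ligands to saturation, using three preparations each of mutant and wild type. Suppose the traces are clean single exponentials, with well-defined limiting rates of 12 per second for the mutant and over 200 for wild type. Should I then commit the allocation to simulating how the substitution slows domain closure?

The absorbance near 293 nm appears when pyrazole, bound to the catalytic zinc, forms its adduct with NAD⁺. Before that can happen, coenzyme must bind, the domains must close, pyrazole must replace the zinc-bound water, and a proton must leave. My limiting rate measures closure only if the other steps are faster.

Weaker binding could make the mutant look slow, but extrapolating both ligands to well-defined limits deals with that. The lowest NAD⁺ concentration is tenfold above the sites, which is adequate for pseudo-first-order analysis. Titrated sites and three preparations make a bad batch unlikely. Instrument dead time might blur the wild-type rate, but it could not create a difference of more than sixteenfold.

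The proton is harder to dismiss. It normally leaves the buried active site through hydrogen bonds running from the zinc ligand to the serine, the ribose hydroxyl and finally the histidine, which passes it to solvent. That is the histidine I have replaced. Glutamine can preserve a hydrogen bond, but it cannot accept and release the proton. Fast proton removal may let trapping keep pace with closure in wild type, while my mutant could close at a normal speed and then wait for deprotonation.

What would that look like? Proton loss from the bound complex would not accelerate with more ligand, and one slow step would give a clean single exponential. I could obtain exactly 12 per second, reproducibly, with no closure defect at all. In a simple sequential scheme, that number is only a lower bound on the closure rate, and I might spend the allocation explaining a slowdown that does not exist.

I will hold the allocation and first repeat the saturated measurements across pH and in D₂O. A strong rise with pH and a larger solvent isotope effect than in wild type would support limiting proton transfer. I think that explanation is more likely, although slow closure remains possible, and for now I will report 12 per second as the rate of trapped-complex formation.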